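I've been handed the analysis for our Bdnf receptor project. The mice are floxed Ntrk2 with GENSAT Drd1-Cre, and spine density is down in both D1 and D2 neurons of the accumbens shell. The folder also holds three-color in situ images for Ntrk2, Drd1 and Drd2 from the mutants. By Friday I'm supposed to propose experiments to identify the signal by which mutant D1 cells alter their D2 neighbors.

A floxed allele stays deleted in any cell that has ever recombined it, whichever marker that cell expresses today. This driver can leave most shell D2 neurons without the targeted mRNA, so their spines might simply reflect their own Ntrk2 loss. The evidence is limited, so I need to check our allele before hunting for a signal.

Mutant images alone won't do. I'll stain Cre-negative, mutant and germline-null sections together with both markers. Ntrk2 nulls die young, so I'll flag any age mismatch. That floor matters, since permissive scoring can call roughly a fifth of null cells positive. I'll also check whether the probe overlaps retained exons, and run RT-PCR across the deletion.

After fixing thresholds on controls and nulls, I'll count blind and convert each population's positive fractions to retention: (mutant − null) / (control − null).

D2 retention near one would justify the signaling project. A low value could mean early recombination or indirect downregulation, and I'd propose a validated adult D1-only deletion first.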